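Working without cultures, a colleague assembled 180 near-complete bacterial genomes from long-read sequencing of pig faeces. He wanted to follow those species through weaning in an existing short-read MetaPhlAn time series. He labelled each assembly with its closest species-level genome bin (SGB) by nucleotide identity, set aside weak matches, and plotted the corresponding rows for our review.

Those rows arise from reads matching marker genes, whereas his labels reflect whole genomes. Even within one database release, the two can disagree for an entire bin, so a plot could follow the wrong organism.

He should simulate short reads from all 180 assemblies individually, using tenfold coverage and the time series' read length, and rerun its exact MetaPhlAn setup. Consistent alternative labels should replace his, while split bins need genome-by-genome decisions. The weak matches can return under their profiler labels, leaving out only those still unassigned. He can then redraw the plots.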